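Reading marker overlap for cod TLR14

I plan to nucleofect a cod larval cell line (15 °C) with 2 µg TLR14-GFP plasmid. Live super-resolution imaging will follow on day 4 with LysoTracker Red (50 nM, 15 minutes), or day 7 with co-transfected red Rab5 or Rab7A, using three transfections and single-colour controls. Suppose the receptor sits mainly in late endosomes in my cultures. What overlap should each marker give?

Late endosomes are roughly 0.3–1 µm across, carry Rab7 on their surface and have a lumen near pH 5–6. Early endosomes carry Rab5 and are less acidic. The exchange of Rab5 for Rab7 takes minutes, against a likely receptor residence of hours, so only a small share of receptor should lie in compartments bearing both.

One concern is whether signal is lost or fails to develop. Acid dims GFP, but a tag on the receptor's cytoplasmic tail faces neutral cytosol, and only molecules sorted into the lumen would fade. LysoTracker crosses membranes within minutes, so even a two- or threefold slowing at 15 °C should leave useful staining, while 50 nM for 15 minutes is unlikely to neutralise the vesicles. Slow division in the cold also favours continued expression through day 7.

Resolution matters a little more. At roughly 100–150 nm, a large endosome can appear as a green ring around a red LysoTracker centre, lowering pixel correlation although both occupy one organelle. Scoring whole vesicles handles this.

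A larval line might also sort receptors differently from primary cells. That would limit extrapolation to the fish, but cannot alter a prediction about these cultures, where the location is given.

The expected result is strong overlap with Rab7A, substantial overlap with LysoTracker and low overlap with Rab5. Most TLR14 vesicles should be Rab7A-positive, and many or most should be acidic. The reverse fraction may be lower, since LysoTracker also labels lysosomes lacking visible receptor.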